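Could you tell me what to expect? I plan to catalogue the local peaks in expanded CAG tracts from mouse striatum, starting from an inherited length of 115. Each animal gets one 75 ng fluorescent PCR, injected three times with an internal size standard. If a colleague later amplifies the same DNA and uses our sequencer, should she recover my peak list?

Sizing drift is the usual fear, but your internal standard covers that. My concern is that all three readings share one amplification. Whenever repeats have an influential step in common, their agreement hides its contribution to the error. Chemists meet this when ranking weak binding by NMR: one hydrogen's signal can give a convincing order that another on the same molecule overturns, for unknown reasons.

Your PCR is likewise a lone witness. Expect the injections to agree, and your colleague's list to differ from yours. Some bumps that you would call distinct cell populations may disappear.

Although 75 ng holds roughly 10,000 genomes, local peaks in the expanded region vary in position and height from reaction to reaction. Possibly only a few long templates get copied early, though the evidence is sparse. Replace the triple injection with at least three to five independent PCRs per animal, run separately. Normalize each trace to its area, match the peaks, and list their means and standard deviations alongside the number of reactions containing each.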